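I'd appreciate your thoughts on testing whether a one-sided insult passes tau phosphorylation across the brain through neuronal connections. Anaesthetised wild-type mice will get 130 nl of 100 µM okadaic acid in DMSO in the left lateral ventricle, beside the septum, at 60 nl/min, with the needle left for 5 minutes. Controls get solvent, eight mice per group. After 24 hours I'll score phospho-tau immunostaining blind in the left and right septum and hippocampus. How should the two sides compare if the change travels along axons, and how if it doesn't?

The comparison assumes that okadaic acid stays on the left, but it is being placed in cerebrospinal fluid. The left ventricle communicates through the interventricular foramina with the third and right ventricles, and these spaces border the septum and hippocampus. Slow injection and a needle pause limit reflux, but do not prevent this spread. The drug is membrane-permeant and can enter tissue along the way, including across the thin septum.

Dilution is unlikely to make this negligible. The dose is 13 pmol, which in roughly 40 µl of fluid gives about 300 nM. Even a tenfold to hundredfold reduction through clearance and tissue uptake leaves concentrations capable of inhibiting PP2A. The resulting phospho-tau stains identically however it arose, and solvent controls cannot reveal the route.

Both hypotheses therefore predict increased staining on both sides, probably stronger on the left and near the ventricles. A right-sided increase would not demonstrate axonal transmission. A useful test needs an injection into tissue away from the ventricles, measurement of drug or PP2A inhibition at distant sites, and comparison of connected with equally distant unconnected regions, ideally with the connecting pathway cut in one group.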